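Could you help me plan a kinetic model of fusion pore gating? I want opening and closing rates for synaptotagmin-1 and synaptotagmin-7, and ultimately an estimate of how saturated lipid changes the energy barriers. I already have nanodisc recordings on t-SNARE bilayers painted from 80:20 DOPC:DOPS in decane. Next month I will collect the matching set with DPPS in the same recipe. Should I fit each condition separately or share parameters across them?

Start with separate fits, but change how you make the membranes first. DPPS will not dissolve adequately in decane. Your bilayers may fail or carry too little of it, and no model can correct for that unknown shortfall. Staying with DOPS removes the packing effect you want to quantify. Avoid adding cholesterol as a fix, too, since about 25% removes the barrier DPPS presents to protein insertion.

Collect both lipid conditions afresh as follows, so that rate differences cannot come from preparation.

1. Make 30 mM suspensions in pure water. For 2 mL, use 37.7 mg DOPC with either 9.1 mg DPPS or 9.7 mg DOPS.
2. Add 1 µL of t-SNARE liposomes (about 400 µM lipid, 400 nM protein) to 5 µL of suspension. No later liposome fusion is necessary.
3. Lay the cup horizontally, cover its aperture with the mixture, and vacuum-desiccate for 60 minutes.
4. Mount it immediately and put 25 mM HEPES, 10 mM KCl, pH 7.4, inside. Press firmly on top to drive some buffer through the dried plug.
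5. Add 25 mM HEPES, 100 mM KCl to the cis side, then close the aperture with a fine brush wetted only with decane.
6. Verify thinning by capacitance, replace the cis buffer, and add nanodiscs once the baseline is quiet. Reduce the t-SNARE if you see multiple pores, which would corrupt dwell times.

Before fitting, test 0.5 mM free calcium. Expect synaptotagmin-1 openings to lengthen a hundredfold or more in DOPS and show no clear change in DPPS, where synaptotagmin-7 openings should still lengthen about tenfold. These expectations rest on limited data and only indirectly indicate composition.

Then fit open and closed dwell times, treating each membrane as a replicate. Any barrier changes you derive will apply to bilayers that retain some decane.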